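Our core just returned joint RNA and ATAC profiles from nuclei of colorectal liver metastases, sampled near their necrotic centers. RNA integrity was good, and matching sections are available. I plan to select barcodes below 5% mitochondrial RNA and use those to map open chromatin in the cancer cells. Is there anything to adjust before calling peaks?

**Best answer:** Yes, relax that RNA gate to around 50%. Cells dying within a metastasis can give mitochondria-rich profiles, so your gate might strip most cancer nuclei from both assays. Cluster first, and search the high-mitochondrial group for epithelial markers and copy-number alterations. Keep identifiable populations if your sections corroborate local death, such as by cleaved caspase-3 staining, and drop featureless, low-complexity ones. Your usual ATAC quality checks still apply. This ceiling is not established for joint assays, so call peaks with and without those nuclei and compare.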